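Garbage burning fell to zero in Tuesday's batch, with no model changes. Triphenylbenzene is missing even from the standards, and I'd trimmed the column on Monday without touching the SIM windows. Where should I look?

Check the SIM windows first. Trimming shortens retention times, so triphenylbenzene probably now elutes before its window opens, and CMB returns zero without its marker.

1. Run a standard in full scan and extract m/z 306. If the peak is earlier, move the SIM window and update the expected retention time. Enter the new column length too, before finalising either.
2. If Tuesday's raw data show the peak, only the integration window missed it, so reprocess.
3. If it is absent in scan and other late PAHs are weak, check column insertion depth, leaks and the liner.

Check the other markers near window boundaries, then recalibrate and reinject Tuesday's extracts, since unrecorded ions cannot be recovered. Until then, flag those results as missing rather than zero.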